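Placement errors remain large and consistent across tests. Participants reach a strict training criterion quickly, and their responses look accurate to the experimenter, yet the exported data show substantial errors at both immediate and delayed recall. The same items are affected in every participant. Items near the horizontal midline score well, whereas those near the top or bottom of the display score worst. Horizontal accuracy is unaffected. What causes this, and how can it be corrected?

Most likely, the y axis is flipped between the saved responses and the target coordinates used to score them. Screen coordinates often run downward from the top, while many task and analysis tools run upward. Mixing them gives an error of twice the item's distance from the midline and leaves x untouched. Because training and the visible responses are fine, the fault is probably in the export or analysis, and your data should be recoverable.

To check, plot signed response y against target y. A slope near -1 confirms the flip. A positive slope clearly different from 1 points to the runner-up, a vertical scaling mismatch, such as normalizing by width instead of height or assuming the wrong aspect ratio. In that case, redo the conversion with the actual window dimensions and units.

For a flip, convert either the responses or the targets, but not both. Use window height minus y for pixels measured from an edge, 1 minus y for coordinates running from 0 to 1, or reverse the sign if the origin is central. Take the conversion from the task code, since one fitted to responses would absorb real memory biases. Keep the raw files, recompute all distances, and redo any exclusions or item assignments that depended on the old errors.

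Then run the final training trials through the corrected analysis, where they should meet the criterion. If those weren't saved, do a dummy session, placing items exactly on targets at the center and near each corner. Every exported error should be close to zero. If not, follow one corner item from screen to log to export to find where its value changes.

If the export contains only distances, look for raw coordinates in the original logs, because distances alone can't be reliably corrected.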